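Clip a reflectance sensor to the underside of a wheat leaf, and some water indices read higher than they do on top. The gap can exceed the effect of irrigation, probably because tissue structure or composition also shapes the signal. Any grading measure can mislead in this way when samples differ in an unrelated trait that it picks up.

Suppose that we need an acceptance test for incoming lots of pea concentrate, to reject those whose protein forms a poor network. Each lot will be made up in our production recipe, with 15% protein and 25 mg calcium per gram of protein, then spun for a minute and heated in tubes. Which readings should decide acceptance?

Hardness alone would be our water index, with trapped air as the unrelated trait. Calcium can weakly gel a suspension so that spinning leaves bubbles in it, and heat turns them into voids that probably reduce hardness. A good lot that holds more air could be rejected. One can always choose the same leaf face, but an identical recipe does not guarantee identical air content, so proceed as follows.

1. Prepare an accepted reference lot alongside each delivery.
2. Measure both gels' storage modulus at 1 rad/s within the linear range.
3. Compress matching cores, and photograph cut sections.
4. If the new gel is softer with more voids but a similar modulus, hold the lot for retesting.
5. Reject it for a poor network only if hardness and modulus are both low without visible voids.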